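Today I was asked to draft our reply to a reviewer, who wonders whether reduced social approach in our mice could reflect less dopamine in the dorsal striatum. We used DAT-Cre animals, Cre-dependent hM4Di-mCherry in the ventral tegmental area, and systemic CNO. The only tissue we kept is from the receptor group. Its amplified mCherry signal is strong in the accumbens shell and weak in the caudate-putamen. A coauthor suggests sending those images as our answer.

What would I see if these neurons did send many axons dorsally? Possibly these very images. The antibody finds the receptor fusion, which can be scarce in axons whose cell bodies respond well to CNO. I therefore cannot use weak label to dismiss the reviewer's idea, or estimate how many fibers I am missing.

For now I will write, "Receptor staining was strong in the shell and weak in the caudate-putamen. Because the fusion may underreport projections and CNO reached the cell bodies, dorsal outputs may also have been inhibited."

I can inspect our midbrain sections for nigral spread today, although finding none would not settle it. The real need is a group given unfused mCherry, matched for serotype, promoter, titer, volume, coordinates and expression time. I will verify similar cell-body labeling and process both sets of striatal sections identically. Matching maps would support preferential targeting, while a wider map would identify more outputs open to inhibition.

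If we want the word "spared," we must measure dorsal dopamine release with and without CNO.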